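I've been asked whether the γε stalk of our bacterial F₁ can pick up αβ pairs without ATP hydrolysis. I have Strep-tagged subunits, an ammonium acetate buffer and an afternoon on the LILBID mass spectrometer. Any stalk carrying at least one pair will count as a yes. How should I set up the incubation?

The obvious choice is AMP-PNP, which means changing a ligand to take away just one of its abilities. Such changes can take a second ability too, and the first then looks more necessary than it is. With F₁, AMP-PNP can leave nothing larger than α₂β₂γε where ADP or ATPγS gives a full ring. Labs differ on this, so anyone studying ring completion should check each ligand.

To mislead me, though, the loss would have to affect what I'm scoring. It concerns the third pair, and I need only the first. A stalk with two pairs gives the same yes as a stalk with three.

So AMP-PNP it is. I'll mix α, β and γε at 3:3:1 with 2 mM each of analogue and MgCl₂ for an hour at 4 °C, keep both in the measurement buffer, and report whether pairs attach.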